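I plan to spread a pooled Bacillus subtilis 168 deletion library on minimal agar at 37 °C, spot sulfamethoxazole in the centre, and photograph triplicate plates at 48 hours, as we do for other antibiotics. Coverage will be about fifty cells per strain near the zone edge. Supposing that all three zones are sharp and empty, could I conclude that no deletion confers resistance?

Best answer: You have one observation time, inherited from other treatments. Wherever that is so, a response still on its way gets the same score as one that will never come. Cells given the DNA-damaging drug illudin S are an example. A sensitive mutant can copy its DNA almost normally just after treatment and falter hours later, probably because the drug needs activating first.

Your delayed response would be colony growth. A mutant that only partly escapes inhibition could still be invisible when you take the photograph, and you would dismiss a real resistance gene. All three replicates would share the error.

In E. coli on minimal agar, sulfonamide-resistant deletions can need about a week to show, although two days serves for other drug classes. For Bacillus that is a suspicion, so test it. Call an empty zone at 48 hours inconclusive, and follow the plates for at least seven days beside parent-only plates. Score when the library's excess of colonies over those controls stops rising.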